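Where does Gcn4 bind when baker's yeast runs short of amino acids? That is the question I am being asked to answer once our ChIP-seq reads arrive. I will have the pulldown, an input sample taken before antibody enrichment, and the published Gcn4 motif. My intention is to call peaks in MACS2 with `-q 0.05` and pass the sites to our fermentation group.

I need to learn what the input changes before trusting it to tidy anything. For the human factor FXR, one liver dataset yields about eight times as many MACS2 peaks when input is included. That figure doesn't predict yeast, but anything similar could send the group after doubtful sites.

So I'll run the same command with and without input, mask known artifact regions, and pull out calls unique to the input run. A handful means I keep the control. A large set means checking input depth and scoring Gcn4 motif frequency against matched random regions. If enrichment is clear, I keep it then too. If the additions are mostly flat and motif-poor, I'll start by trying a better input.

A colleague asks, "What's behind the extra peaks, and would your plan change if you knew?"

They could be noise admitted by an input that underestimates background, or real weak sites overlooked when background comes from the ChIP. Neither explanation is confirmed. The check is needed under both, and the motif result guides my choice. I'll make both calls, and accept any replacement list only if it retains known Gcn4 targets and passes the inspection more convincingly.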